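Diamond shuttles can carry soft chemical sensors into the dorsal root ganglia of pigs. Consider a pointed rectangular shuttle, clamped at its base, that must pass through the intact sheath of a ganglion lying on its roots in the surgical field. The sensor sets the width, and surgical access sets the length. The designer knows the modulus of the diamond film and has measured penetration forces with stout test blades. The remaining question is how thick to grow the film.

Most designers begin with Euler's formula for a pinned tip, K = 0.7, and add a threefold margin. Such a shuttle can still buckle, because its point may skid or the ganglion may rotate, cutting capacity to about one eighth.

Start instead from a free tip, K = 2. With force F, unsupported length L, modulus E and width w, calculate t = [12F(2L)²/(π²Ew)]^(1/3), roughly double the pinned thickness. Repeat with the force appropriate to that thickness, and add the margin last. Support across species is thin, so film repeated insertions into fresh pig ganglia at surgical angles.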